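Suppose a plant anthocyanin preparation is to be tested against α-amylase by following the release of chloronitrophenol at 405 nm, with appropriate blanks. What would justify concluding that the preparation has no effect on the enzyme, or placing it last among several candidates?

An absorbance rate is reaction speed multiplied by the product's optical response, whereas heat flow tracks speed without light. Black carrot preparations can appear inactive optically yet inhibit calorimetrically at higher doses, which I think reflects an altered optical response. Labs' findings diverge, so compare product standards with and without your preparation.

Either way, recheck unchanged or faster rates in a calorimeter. Inject enzyme once, to about 5 nM, into 1 mM substrate at 37 °C, with and without 100 µM anthocyanin, running cyanidin-3-glucoside likewise. Keep the candidate if heat release starts weaker and lasts longer.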